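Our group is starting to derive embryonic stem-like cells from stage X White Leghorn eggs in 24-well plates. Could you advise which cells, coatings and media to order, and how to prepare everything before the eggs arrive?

For long-term lines, order irradiated CF-1 mouse embryonic fibroblasts (MEFs), 0.1% gelatin and the components of the Ying lab's 2025 avian ES cell medium, taking supplement doses from that paper. If several passages will do, you can use 4 ng/mL FGF2 with IWR-1 and XAV-939. In that case order STO feeders, because most blastoderms in that medium differentiate on primary MEFs. Batches vary, so test yours on spare embryos.

1. For the Ying medium, buy DMEM/F12, Neurobasal, N2, B27, ovotransferrin, IWR-1, Gö6983, SB431542 and chicken LIF. You also need DMEM with 10% FBS for feeders, PBS, penicillin/streptomycin, Accutase and DMSO.
2. A week ahead, freeze single-use aliquots of the proteins and inhibitors, test-thaw the feeders, and autoclave fine forceps, scissors and filter paper rings for lifting blastoderms. Inactivate any STO beforehand with 10 µg/mL mitomycin C for two hours, then wash and freeze.
3. The day before dissection, coat wells with gelatin for 30 minutes and seed about 60,000 feeders each. Allow one well per embryo, and schedule fresh plates for the first split two or three days later.
4. On the day, rinse the feeders, add 0.5 mL of complete medium per well and equilibrate at 37 to 38°C in 5% CO2.
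5. Hold the eggs at 15 to 18°C and use them within a week, ideally sooner, since warmth advances them beyond stage X.

The established alternative is inactivated STO feeders with Buffalo rat liver conditioned medium, which is cheaper if you already have both lines but varies more between batches.

Get an extra dozen eggs for practice. Resting them on their sides overnight makes the blastoderm easier to find.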